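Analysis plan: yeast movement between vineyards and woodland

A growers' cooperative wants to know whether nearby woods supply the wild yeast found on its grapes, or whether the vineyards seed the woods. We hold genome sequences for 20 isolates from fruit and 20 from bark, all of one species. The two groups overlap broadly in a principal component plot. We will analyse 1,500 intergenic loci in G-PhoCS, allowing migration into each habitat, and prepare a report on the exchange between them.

**Reporting rule.** If effective migration into either habitat exceeds about one per generation, we will report high gene flow without naming a source or a precise rate. We will go further only if both replication and simulation support it.

**Rationale.** The overlap between groups suggests that they may be close to panmixia. Such populations probably retain few clues to the direction of movement, and separate G-PhoCS runs can name opposite sources while each looks precise. Reading a single posterior could give the growers an answer that depends on a random seed.

**Procedure.**

1. Four independent chains will be run on the same alignments with distinct seeds.
2. For every chain, Nm(woods to vineyard) will be calculated as M(woods to vineyard) × θ(vineyard) / 4, where M and θ are the mutation-scaled migration rate and population size. The opposite flow will use its own M and the woodland θ.
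3. Rates and apparent sources will be compared among chains. A value above about 1 will cast doubt on both directions. Chains in conflict will not be merged.
4. Before naming a source, we will generate sequences under our estimated sizes, divergence time and sampling scheme. Scenarios will include each one-way flow and balanced exchange, at Nm of 0.01, 0.1, 1, 2 and 10. Repeated fits with unchanged settings will show whether the real source is found and whether balanced exchange yields a spurious one. The threshold has been examined under few conditions and may differ for yeast.
5. The report will contain every chain's estimates. Any headline figure taken from the highest run will be marked as a maximum that is likely to err upward.
6. FST and a site-frequency-spectrum fit will provide outside checks on high exchange.

Should both rates stay below about 1 and agree among chains, we will give them with their directions and credible intervals.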